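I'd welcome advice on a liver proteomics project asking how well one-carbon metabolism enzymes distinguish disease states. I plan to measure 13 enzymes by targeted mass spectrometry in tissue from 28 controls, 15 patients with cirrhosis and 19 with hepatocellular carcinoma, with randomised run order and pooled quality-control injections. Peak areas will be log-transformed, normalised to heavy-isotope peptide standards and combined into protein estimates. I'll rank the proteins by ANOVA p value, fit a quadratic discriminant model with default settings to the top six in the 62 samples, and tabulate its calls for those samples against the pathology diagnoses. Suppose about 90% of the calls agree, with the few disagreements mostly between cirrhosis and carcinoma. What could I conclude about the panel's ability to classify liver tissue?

Let's imagine that the panel later disappoints on new patients, although every quality-control injection looked fine, and work backwards. The heavy standards and randomised order protect the measurements. Neither can see that we scored the model on the very samples used to build it.

How much freedom did we give it? A quadratic discriminant fits six means and 21 variances and covariances for each class, making 81 parameters from 62 samples. The cirrhosis group has only 15 patients to define a six-dimensional cloud, so each patient pulls that cloud noticeably towards themselves and is then rewarded for lying inside it. Always guessing control would score 45%, but at these sizes we might get roughly 65–75% agreement even from uninformative proteins. So 90% suggests real signal, while leaving room for enough optimism to change our view of the panel.

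We also chose the six proteins using those same diagnoses. Picking six from 13 is fairly mild selection, so it is probably the smaller effect, but it pushes in the same direction. Nor does the concentration of errors between cirrhosis and carcinoma reassure us. Those are the smallest groups, with the least stable fits, and an easy separation of healthy from diseased liver could be carrying the total.

We can conclude that the model fits these samples with about 90% agreement, but we haven't measured its accuracy on new tissue. That will probably be lower, perhaps 70–80% as a rough guess, and worst for cirrhosis versus carcinoma. We should run repeated stratified cross-validation, redoing the ANOVA ranking and fitting inside every training fold and keeping any samples from one patient together. We should report sensitivity for each class, compare the whole procedure with permuted labels, and try a simpler linear or regularised discriminant. A diagnostic claim then needs a fixed model tested on an independent cohort.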